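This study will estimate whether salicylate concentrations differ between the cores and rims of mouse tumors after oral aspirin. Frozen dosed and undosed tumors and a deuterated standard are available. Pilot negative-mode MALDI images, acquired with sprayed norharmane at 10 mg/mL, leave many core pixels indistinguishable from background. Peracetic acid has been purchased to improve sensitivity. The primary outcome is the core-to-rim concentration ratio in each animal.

The additive concentration will be fixed before study sections are coated, because it affects whether cores are measurable. A broad dilution series could miss the useful range: expect little change at 1 mM, about twice the signal near 5 mM, and a net loss by 10 mM. Support for the precise optimum is limited, so we will locate it locally.

Undosed tumor sections will receive triplicate, equal droplets of 1 mM salicylate. Once dry, they will be sprayed with matrix containing 0, 2, 3.5, 5 or 7 mM peracetic acid. Enhancement is defined as mean m/z 137.02 intensity divided by that at 0 mM. It will not be normalized to the deuterated standard, which would cancel shared enhancement.

A condition qualifies if enhancement exceeds replicate variation and microscopy shows fine, uniform crystals on tissue. The strongest qualifier will be adopted, with ties resolved downward. We will then check for delocalization, blank undosed tissue and fragmentation to m/z 93.03.

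Finally, we will co-spray the deuterated standard, calibrate the analyte-to-standard ratio on tumor tissue, and divide core by rim concentration for each animal.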